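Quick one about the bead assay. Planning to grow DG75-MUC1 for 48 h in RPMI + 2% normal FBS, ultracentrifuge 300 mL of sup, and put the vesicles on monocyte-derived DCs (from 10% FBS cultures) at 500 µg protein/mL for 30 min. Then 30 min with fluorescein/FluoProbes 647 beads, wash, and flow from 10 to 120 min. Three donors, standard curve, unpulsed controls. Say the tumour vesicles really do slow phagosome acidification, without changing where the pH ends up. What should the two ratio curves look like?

I'll take the ratio as fluorescein over FluoProbes 647. Acid quenches fluorescein while the far-red dye holds steady, so a falling ratio means acidification.

My first concern is the serum. The 300 mL contains 6 mL of FBS, and some of its vesicles and protein will pellet with the tumour material. To erase or reverse the stated delay, that material would need a comparably strong opposing effect. The DCs have already spent days in 10% FBS, which makes that less likely, although the pellet could deliver a higher dose. I see little reason to expect a different curve shape. A pellet from unconditioned medium would help attribute the effect to the tumour vesicles.

I also wonder about timing. After a 30-minute bead pulse, phagosomes at the first reading are already roughly 10 to 40 minutes old. That would hide a very brief delay, but DC phagosomes acidify slowly and modestly, so a meaningful lag should remain visible and within fluorescein's useful range.

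I'd therefore expect the curves to start close together, perhaps with the pulsed cells already higher. The unpulsed ratio should fall sooner, while the pulsed ratio stays high for longer, giving the widest gap at early to middle times, roughly 30 to 60 minutes. Both should then approach the same plateau. They will meet by 120 minutes if the slower group has finished acidifying; otherwise the gap will still be closing.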